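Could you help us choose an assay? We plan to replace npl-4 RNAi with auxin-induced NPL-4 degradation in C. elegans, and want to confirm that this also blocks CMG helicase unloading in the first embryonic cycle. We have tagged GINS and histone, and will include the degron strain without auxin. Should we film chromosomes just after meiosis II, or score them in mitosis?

One might fear that the degron tag itself disables NPL-4, but your no-auxin group covers that.

The mitotic option means looking once, well after the complexes form, and anything short-lived can disappear during such a wait. This matters when people use it to identify assembly factors. Removing an activator can also leave mitotic chromosomes bare, possibly because unfired CMG is unstable. Those investigators need the period just after meiosis II, when GINS is missing from chromosomes if assembly fails and persists if activation fails.

That mistake requires inferring an early step from a late absence. You are testing the final step by looking for retention. CMG is normally removed after forks terminate, so its presence on mitotic chromosomes is the expected sign of blocked removal. At initiation, there would be no unloading defect to see yet.

Score mitosis as usual. Image auxin-treated, no-auxin and npl-4 RNAi embryos at the same stage and settings. If degradation works, chromosomal GINS should resemble the RNAi group, while the no-auxin chromosomes should be clear.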